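Can a model report something that its own restrictions put there? One kind of MRI measures brain blood flow by magnetically labelling water. The standard analysis sets the signal from cerebrospinal fluid to zero. Labelled water does reach that fluid, so its signal is credited to neighbouring grey matter, whose flow is overstated.

People's memories of a dot's position drift towards certain regions of a picture. A fit allowed only a preset number of attracting points merges neighbouring regions and misplaces them. Each analysis settles one matter beforehand, and distorts whatever it is still allowed to estimate.

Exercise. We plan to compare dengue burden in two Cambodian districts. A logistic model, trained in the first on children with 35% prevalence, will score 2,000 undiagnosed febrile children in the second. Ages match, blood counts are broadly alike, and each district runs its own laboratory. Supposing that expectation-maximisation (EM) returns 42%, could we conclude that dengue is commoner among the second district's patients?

Solution. No. EM settles beforehand that cases, and likewise non-cases, have identical predictor distributions in both districts. That corresponds to the silent fluid or the preset count, and prevalence is left to take up any discrepancy. This probably explains why EM tends to overstate dengue prevalence at new sites by around a fifth, enough to produce this entire gap. Resources could go to the wrong district.

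The imager can add a fluid term, but we need new information, namely confirmed local diagnoses. Simply averaging the unadjusted predictions has less typical bias, yet it leans towards the training value and can miss badly either way. Use recent, representative laboratory records, or test about 400 randomly chosen eligible children, whatever their scores, for a margin of ±5 percentage points. Compare the districts on confirmed proportions, allowing for sampling error in both.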